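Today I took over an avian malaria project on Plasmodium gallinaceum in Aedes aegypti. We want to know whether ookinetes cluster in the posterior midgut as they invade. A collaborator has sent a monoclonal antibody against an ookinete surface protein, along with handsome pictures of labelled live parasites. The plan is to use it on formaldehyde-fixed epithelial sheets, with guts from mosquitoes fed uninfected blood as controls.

Those pictures show only that the antibody binds unfixed parasites. The anti-Pfs25 clone 32F71 binds unfixed P. falciparum yet apparently misses paraformaldehyde-fixed ookinetes. Mine may tolerate aldehydes, but if it does not, infected sheets will look just like my clean controls.

I will split known positive bloodmeal ookinetes, leave half unfixed and give half exactly the planned fixation. Both get the same staining, alongside uninfected material. If both are bright, I will confirm on infected sheets and proceed.

If fixation removes the signal, I can try another antibody, acetone or staining before fixation, validating each on sheets. Smears fixed for two minutes in ice-cold acetone might give counts, but cannot give a map. My fallback is complete, oriented series of 2 µm Giemsa sections through blood-filled guts, timed for this species. I would follow each parasite across sections and record whether it has entered the epithelium.

I will also hold back mosquitoes for mature oocyst counts, since plenty of oocysts after blank sheets would mean I had missed the invaders.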